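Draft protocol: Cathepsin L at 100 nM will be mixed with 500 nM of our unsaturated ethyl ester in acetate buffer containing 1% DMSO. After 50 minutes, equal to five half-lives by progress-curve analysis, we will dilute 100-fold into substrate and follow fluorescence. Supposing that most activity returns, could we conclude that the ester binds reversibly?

Comments: The wait is borrowed from a fast event to rule out a possibly slower one. Until enough time passes, late and never look alike, as when an antibiotic's clear zone is empty after one night but grows colonies after two.

Those half-lives describe the onset of inhibition. Permanence can take hours longer with a mild electrophile, probably because bonding follows tight binding slowly. Returning activity would therefore leave the mechanism undetermined, and you might misreport an inactivator. Amend as follows.

1. Dilute after both 1 and 12 hours.
2. Age vehicle, reversible and irreversible controls for each duration.
3. Divide final rates by the matching vehicle rate.
4. If recovery drops towards zero, provisionally report slow inactivation. Report reversibility over this period only if recovery remains substantial and steady.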